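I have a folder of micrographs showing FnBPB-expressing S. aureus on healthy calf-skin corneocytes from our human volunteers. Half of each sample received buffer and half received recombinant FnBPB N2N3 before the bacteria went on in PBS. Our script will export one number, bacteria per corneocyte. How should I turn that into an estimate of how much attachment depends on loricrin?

These counts arise from bacteria binding the host surface, each other, and possibly the protein you added. Bound FnBPB domain may recruit bacterial FnBPB, replacing the sites it hides, so totals can hold steady while aggregates form, even without added zinc. Rescore your images for the fraction in aggregates. Then repeat with the loricrin-binding ClfB domain, using equimolar ClfA as a nonbinding control, and calculate 100 × treated mean / buffer mean per donor. A ClfB-specific fall supports shared ligands without isolating loricrin. Recruitment remains unproven, so test whether immobilised domain captures only FnBPB-positive bacteria.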